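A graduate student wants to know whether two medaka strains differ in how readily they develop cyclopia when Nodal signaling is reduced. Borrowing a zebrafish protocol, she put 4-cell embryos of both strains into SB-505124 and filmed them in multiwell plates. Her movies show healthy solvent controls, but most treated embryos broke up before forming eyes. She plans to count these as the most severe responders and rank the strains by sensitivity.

**Question 1. Can these movies support her ranking?**

They cannot. Medaka given SB-505124 before the blastula stage are prone to disintegrate, even though zebrafish treated at four cells go on to resemble Nodal mutants. The cause is unknown, so disintegration cannot be scored as an extreme form of cyclopia. Her ranking might reflect only how well each strain withstands premature exposure. Repeating a dilution series at the 4-cell stage could miss the usable window altogether.

**Question 2. How should she obtain embryos that she can score?**

She should first change when the drug goes in.

1. Separate the eggs with forceps and keep the chorions intact.
2. Incubate them in 24-well plates at 28 °C in drug-free medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.
3. Stage each strain by morphology. Use blastulae at stages 10–11, about 6–8 hours after fertilization, and set younger embryos aside. By gastrulation, Nodal will already have acted.
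4. Add inhibitor to 7.5 µM and leave it in. Stock volume is final volume multiplied by final concentration and divided by stock concentration, so 2 mL takes 1.5 µL of 10 mM stock. Give siblings solvent alone.
5. Photograph every 5 minutes from about 8 to 45 hours after fertilization.
6. Score from late segmentation onward, when defects are easier to see past the yolk. Look for somite loss, severe central nervous system defects and cyclopia.

**Question 3. How can she then compare the strains fairly?**

The evidence for this recipe comes from a single strain, so she should cross a few starting stages with a few concentrations in both of hers. Having found a stage that keeps both intact and still yields defects, she should hold it fixed and compare cyclopia across doses in several clutches. She should report cyclopic embryos as a fraction of intact embryos, with disintegration listed separately.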